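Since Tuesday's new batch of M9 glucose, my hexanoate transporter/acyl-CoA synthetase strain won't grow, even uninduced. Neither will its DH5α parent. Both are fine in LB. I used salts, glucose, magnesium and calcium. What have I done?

You've most likely left out thiamine. DH5α carries thi-1 and is normally grown with added vitamin B1, which LB supplies and your recipe doesn't. Since the parent fails too, there's no reason to suspect your construct.

Make a 10 mg/mL stock of thiamine hydrochloride in water, filter sterilise it and keep it cold and dark. Add 1 mL per litre to the cooled medium. You can rescue Tuesday's bottle this way. If an earlier batch worked, it may have contained thiamine or casamino acids, or enough may have carried over from an LB inoculum.

To check overnight, wash some parent cells and inoculate at an OD600 of about 0.05 into the current medium, the same with thiamine, and the same with thiamine plus 0.2% casamino acids. If you can, also put a prototroph such as MG1655 or BL21 into the unsupplemented medium. If that grows, the basic recipe is sound. DH5α is slow in minimal medium, so allow 48 hours before calling a tube negative.

If thiamine alone doesn't fix it, the other tubes tell you where to look:

- If only the casamino acids rescue DH5α, you're probably seeing its poor adaptation to minimal medium. Keep them in, or use a supplemented preculture and wash the cells when your experiment needs strictly defined carbon sources.
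- If the prototroph also fails, check the salts. One litre needs 6.8 g anhydrous disodium phosphate (12.8 g of the heptahydrate), 3 g monopotassium phosphate, 0.5 g sodium chloride and 1 g ammonium chloride, at about pH 7. Missing ammonium and undiluted 5× stock are easy mistakes.
- If the medium is cloudy or brown, remake it, since autoclaving everything together precipitates the metals and degrades the glucose. Add separately sterilised stocks to cooled, diluted salts to give 0.4% glucose, 2 mM magnesium sulfate and 0.1 mM calcium chloride.

Should it still fail, borrow some working M9 and swap in your stocks one at a time.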